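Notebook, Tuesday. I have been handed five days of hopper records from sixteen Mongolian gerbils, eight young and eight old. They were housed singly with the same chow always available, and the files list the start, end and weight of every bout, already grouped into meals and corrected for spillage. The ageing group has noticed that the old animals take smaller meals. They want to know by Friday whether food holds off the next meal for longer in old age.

My first thought is minutes waited per gram of meal, but that could manufacture an age effect. Any baseline wait looks bigger when divided by a smaller meal. A small meal may also be topping up a half-full gut, and I would be crediting it with the work of earlier food. What I need is the amount inside each gerbil when it stops eating.

I can estimate that by letting contents x empty as dx/dt = −k√x. Starting at zero after a long pause, I will step through each animal's bouts:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams eaten

The gap is the time since eating last stopped. If I knew that x₀ grams cleared in time T, I could use k = 2√x₀/T. I have no such data, so I will choose the k that best predicts held-out intervals in the young animals and use it for both ages.

Next I pair every complete intermeal interval with the fullness at its start. Fullness runs on through the lighting changes, but light and dark get separate fits of `interval ~ fullness * age + (1 | gerbil)`, with random slopes if the data allow. The intercept estimates baseline waiting, and the slope estimates added delay per gram. Those slopes, along with predicted waits at equal fullness, are what I should deliver.

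How far can I trust this? The support comes mostly from rats on one chow, so gerbils need checking. I will overlay a moving average of interval against fullness, compare prediction errors with those of the simple ratio, and rerun at 0.5 and 1.5 times k. I expect plenty of scatter.

The smaller meals are a separate question, for a logistic regression of whether each bout ends the meal on fullness. I must also tell the group that slower emptying in old gerbils could resemble greater sensitivity unless someone measures it.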